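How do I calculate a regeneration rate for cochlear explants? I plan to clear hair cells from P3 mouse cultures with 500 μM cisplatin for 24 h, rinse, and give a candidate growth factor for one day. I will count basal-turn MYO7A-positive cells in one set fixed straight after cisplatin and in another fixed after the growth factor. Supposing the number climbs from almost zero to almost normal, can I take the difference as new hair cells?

You would get that climb with no growth factor and no new cells. In neonatal mouse cochlear explants, your cisplatin step makes MYO7A nearly undetectable but removes very few hair cells. A day in drug-free medium then restores the staining almost completely. The subtraction would measure old cells becoming visible again.

Any regeneration estimate needs a true starting number. Stain with phalloidin and Hoechst, collect confocal stacks, and count hair cells by their actin structure and intact nuclei without asking that they be MYO7A-positive. Use 100 μm of basal turn and at least four organs in each of four groups: untreated, fixed straight after cisplatin, washed out in plain medium, and washed out with growth factor. The factor's net effect on cell number is the difference between the last two structural counts.

Your present dose leaves almost nothing to replace. Real loss increases up to 250 μM and nearly vanishes at 500 μM, so move the lesion to 250 μM and compare growth factor with plain washout using structural counts.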